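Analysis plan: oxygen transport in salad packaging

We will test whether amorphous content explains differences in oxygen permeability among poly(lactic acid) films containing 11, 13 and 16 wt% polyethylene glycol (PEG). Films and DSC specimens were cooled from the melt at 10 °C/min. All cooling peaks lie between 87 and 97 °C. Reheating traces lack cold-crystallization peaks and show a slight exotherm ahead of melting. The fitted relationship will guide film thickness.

Equal heats imply different crystallinities for PLA's α and α′ forms. PEG permits α below 100 °C, while the exotherm may reflect α′ formed only upon reheating. Assuming α′ would exaggerate crystallinity roughly 1.3-fold, distorting the permeability fit.

We will therefore integrate cooling heat capacity above the liquid baseline, from the melt to T (°C), per gram of PLA, and divide by α's enthalpy, 45.7 + 0.74T − 0.0011T² J/g. One minus the maximum will be our predictor, excluding reheating gains. Because support across compositions is limited, diffraction will check each film's assignment.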